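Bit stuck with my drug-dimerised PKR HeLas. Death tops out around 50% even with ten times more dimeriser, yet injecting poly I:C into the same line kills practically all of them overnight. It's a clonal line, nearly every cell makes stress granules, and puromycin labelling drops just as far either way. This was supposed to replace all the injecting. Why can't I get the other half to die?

Your construct is probably working fine, but PKR alone gives a weaker death signal than poly I:C. In HeLa, even injected poly I:C also signals through TRIF, probably from endosomal TLR3. That barely kills until PKR's translation arrest depletes c-FLIP, a short-lived caspase 8 inhibitor. With granules in nearly every cell and equal translation shutdown, more dimeriser won't help.

- That missing second signal is my best bet. Add 5 µg/ml poly I:C to the medium with the dimeriser, without lipid, including each alone. I'd expect nearly complete killing overnight. To confirm the route, check that TRIF or TLR3 knockout removes the extra death. If the combination fails, knock down RNase L and see whether killing by injection falls towards 50%.
- The arrest may wear off through GADD34 feedback or loss of the construct. Repeat puromycin labelling at 2, 8 and 24 hours and blot for the fusion. If translation recovers, try fresh dimeriser and GADD34 knockdown.
- The survivors may simply die more slowly. Image to 72 hours with a caspase dye, then wash out and see whether they regrow.

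As a fallback, try dimeriser with about 1 µM navitoclax or 10 ng/ml TNF, including each alone. Translation arrest depletes MCL-1 as well as c-FLIP, so either could tip the survivors over, although you would then be studying a different stimulus.

If you mainly want dsRNA-induced death without injecting, lipofect poly I:C at 0.1 to 1 µg/ml or electroporate it, and keep the dimeriser line for asking what PKR does by itself.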